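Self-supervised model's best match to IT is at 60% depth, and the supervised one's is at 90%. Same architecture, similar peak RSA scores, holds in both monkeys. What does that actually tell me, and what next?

It suggests that the training objective changes where IT-like structure emerges, without showing that either model is the better account of IT. Late supervised layers are pushed towards categories, while late self-supervised layers may specialise for their own objective and discard things IT keeps.

First plot the full depth curves against the noise ceiling and bootstrap the peak locations over images, since a plateau can make 60% and 90% indistinguishable. Check that depth excludes the projection head, and repeat with other seeds or checkpoints, because both monkeys were compared with the same two networks. Try cross-validated ridge regression too. It can ignore features IT lacks, which RSA penalises, so even peaks that replicate across monkeys may move. If the gap closes, report it as specific to RSA.

Then partition the IT variance between the two best layers. Mostly shared variance means they reach a similar representation at different depths. If each has a unique share, probe the layers for category, position and size, and record responses to images on which they disagree most.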